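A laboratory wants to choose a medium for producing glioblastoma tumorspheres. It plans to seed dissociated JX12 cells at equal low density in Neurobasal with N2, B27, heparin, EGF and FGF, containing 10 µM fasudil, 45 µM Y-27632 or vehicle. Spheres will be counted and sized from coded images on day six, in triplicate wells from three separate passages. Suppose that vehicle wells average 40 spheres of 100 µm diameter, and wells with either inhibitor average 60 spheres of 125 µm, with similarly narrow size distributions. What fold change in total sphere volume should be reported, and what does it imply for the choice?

Total sphere volume is proportional to sphere number multiplied by diameter cubed. Either inhibitor gives 1.5 times as many spheres, each with 1.25³, or about 1.95, times the volume. The total therefore rises about 2.9-fold, from roughly 0.021 to 0.061 mm³ per well.

Cubing a mean diameter could mislead if a few very large spheres dominated one condition, but the distributions are similarly narrow, so the small error largely cancels in the ratio. Clumping could also enlarge spheres without any extra growth. However, merging alone would lower the count and leave total volume about the same, whereas here both count and size rise from equal, low seeding densities. Coded images and three separate passages also guard against scoring bias and a single unusual culture.

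The calculation holds, and the laboratory should report about a 2.9-fold increase in total sphere volume over vehicle for each inhibitor. For producing tumorspheres, it should supplement the medium with either 10 µM fasudil or 45 µM Y-27632, choosing between them on cost and convenience.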